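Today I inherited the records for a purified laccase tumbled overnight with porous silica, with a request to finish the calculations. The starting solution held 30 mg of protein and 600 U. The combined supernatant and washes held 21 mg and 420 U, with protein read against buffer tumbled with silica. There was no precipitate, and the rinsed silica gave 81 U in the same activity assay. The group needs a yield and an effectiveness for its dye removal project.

Ordinarily I would count the units missing from solution as bound, and the weakness of that approach is that units can also vanish through inactivation. Mixing with a carrier can damage enzyme that stays dissolved, even when enzyme mixed alone is stable. Yield then comes out too high and effectiveness too low, and I would have to take both from the protein balance. The sign would be activity falling proportionally further than protein.

Here they fell together. The liquid kept 21/30 of its protein and 420/600 of its activity, which is 70% in each case. Specific activity was 20 U/mg before and after, so the unbound laccase is as active as it was at the start. With a suitable blank and no precipitate, I can take the missing units as bound.

I will go ahead with the normal calculation. The silica took up 600 − 420 = 180 U, giving a yield of 180/600, or 30%. Its effectiveness is 81/180, or 45%. Those are the figures I will send.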